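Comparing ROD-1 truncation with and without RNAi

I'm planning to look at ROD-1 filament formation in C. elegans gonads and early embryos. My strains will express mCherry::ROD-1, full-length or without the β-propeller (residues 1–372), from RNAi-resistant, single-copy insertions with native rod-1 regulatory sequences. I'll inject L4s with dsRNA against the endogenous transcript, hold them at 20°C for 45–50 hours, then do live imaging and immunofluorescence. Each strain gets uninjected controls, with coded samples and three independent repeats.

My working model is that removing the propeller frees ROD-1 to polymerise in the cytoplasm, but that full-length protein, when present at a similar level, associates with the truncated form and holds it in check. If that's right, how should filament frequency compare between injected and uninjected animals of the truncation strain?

The dsRNA destroys endogenous rod-1 mRNA while sparing the resistant transgene. Over 45–50 hours, existing full-length protein is cleared from the germline by turnover and loading into embryos. Uninjected animals therefore contain both forms, probably at broadly similar levels given the single copy and native regulatory sequences, whereas injected animals contain mainly the truncation. In your model, injection removes the restraint on assembly.

Could mCherry be making the filaments instead? It is essentially monomeric, and the same fusion is present with and without injection, so stickiness of the tag alone would not explain a dependence on losing endogenous ROD-1. Your injected full-length strain also carries the tag and will show whether tagging plus depletion is enough.

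Filaments should therefore be much more frequent in injected animals of the truncation strain, appearing in the cytoplasm of the germline and early embryos, and should be rare or absent in uninjected animals. The full-length strain should show few or none in either condition, because its ROD-1 retains the propeller.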